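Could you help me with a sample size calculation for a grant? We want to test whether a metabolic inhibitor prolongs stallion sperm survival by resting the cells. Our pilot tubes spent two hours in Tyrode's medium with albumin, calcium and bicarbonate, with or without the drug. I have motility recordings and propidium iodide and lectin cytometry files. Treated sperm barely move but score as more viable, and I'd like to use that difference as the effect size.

Remeasure that difference first. Active sperm agglutinate in this medium and are gated out, costing controls perhaps 20–30 viability points and inflating their total acrosome reaction. Merely immobilizing sperm can therefore mimic protection.

1. **Capture viability before dispersal harms membranes.** Record motility separately. Working in darkness at room temperature, stain one million sperm in 1 mL of Dulbecco's PBS with 1 µL of fixable red viability dye for 30 minutes. Fix with 145 µL of 16% paraformaldehyde and refrigerate.
2. **Free the cells.** Within six hours, wash in calcium- and magnesium-free PBS containing 2 mg/mL BSA. Apply 200 µL of 1% Triton X-100 for 10 minutes, wash, and resuspend in 133 µL of Accumax.
3. **Read them.** Allow 10 minutes in FITC-PSA (about 37.5 µg/mL), then add 200 µL of Accumax and acquire. Reacted sperm stain weakly.
4. **Verify the controls.** Integrity should be no more than about four points below motility. Validation is limited, so inspect slides too, especially beyond two hours.
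5. **Size the experiment.** Use the new within-stallion differences and their standard deviation, bearing in mind that the benefit may vanish.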